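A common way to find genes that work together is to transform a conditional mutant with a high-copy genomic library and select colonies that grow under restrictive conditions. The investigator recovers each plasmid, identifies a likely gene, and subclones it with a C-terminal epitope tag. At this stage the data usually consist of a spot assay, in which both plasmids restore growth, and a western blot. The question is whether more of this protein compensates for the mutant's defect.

That conclusion requires rescue by the full-length, untagged gene. A library fragment can end inside a coding region, so that translation runs into the vector and adds a foreign tail. An epitope tag is also a foreign tail. Both plasmids may therefore suppress through an altered terminus, even when the normal protein gives no rescue. Neither a blot nor an empty vector reveals this.

First sequence both insert–vector junctions and locate the native start and stop codons. If the reading frame enters the vector, translate it to the first stop and record the residues lost and gained.

Next, clone the intact gene from wild-type DNA into the same vector, with its own promoter and 3′ UTR and no tag. Spot it beside the library plasmid, tagged subclone, and empty vector on the same plates. Comparable rescue supports dosage suppression.

If it fails, rebuild the exact library variant and test that, reporting only the alleles that work. How often this happens is unknown, and some truncated hits suppress perfectly well once completed, so each needs its own test.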